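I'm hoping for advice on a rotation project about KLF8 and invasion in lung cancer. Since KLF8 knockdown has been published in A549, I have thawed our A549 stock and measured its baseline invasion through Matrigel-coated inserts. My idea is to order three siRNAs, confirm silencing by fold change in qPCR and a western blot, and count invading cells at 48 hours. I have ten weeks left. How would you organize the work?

Hold the siRNA order, because KLF8 mRNA is nearly absent from untreated A549 cells. Silencing it will probably do nothing or produce an off-target phenotype. Your checks could miss this, since fold change sets even a faint control to one and antibodies can bind other proteins.

Spend the first day choosing a line. For A549 and several alternatives, collect control samples from unrelated RNA-seq studies and compute 1,000,000 × KLF8 / total protein-coding signal. Set aside lines that consistently score under about one, provided the modest housekeeping gene TBP is clearly detected.

Then run intron-spanning qPCR on your A549 and the best candidates, including a positive sample and controls lacking template or reverse transcriptase. Be wary of Ct values in the mid-thirties or at least five cycles after TBP, though neither boundary is exact. Validate your antibody on positive and negative lysates.

Commit the remaining weeks to a line with clear expression. Your A549 could still qualify, as stocks vary and the paper need not be wrong. Otherwise, switch lines, or overexpress KLF8 against an empty vector, which asks only whether it can drive invasion.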